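A quick glance at a blot can pass a useless zinc-finger preparation. The protein is the right size and its tag glows, but it may yield no preferred DNA sequence in a binding selection. The reason for such failures is unknown.

Judging drug-treated Leishmania by staining can be equally generous. Arrested parasites may keep their membranes and fluorescence while their cultures fail to recover, so regrowth has to be observed directly. Each shortcut confirms a prerequisite and takes the remaining steps on trust.

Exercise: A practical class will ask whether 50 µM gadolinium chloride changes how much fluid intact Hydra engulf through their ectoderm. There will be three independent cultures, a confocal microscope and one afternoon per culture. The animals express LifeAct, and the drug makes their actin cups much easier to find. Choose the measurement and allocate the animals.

Solution: Visible cups are the prerequisite here, like the band or the intact membrane. Trapped fluid is the accomplishment, like binding or regrowth. Since lingering or abortive cups are also visible, scoring LifeAct would lead the class to announce an unsupported gain.

Measure retained cargo, and expect roughly the control yield. This dose markedly increases cups in intact Hydra but does not detectably increase filled macropinosomes. Allocate about ten animals per condition from each culture, with no reduction for the treated group. Pulse both groups for 20 minutes with 5 µg/ml pHrodo dextran, wash, relax in 2% urethane, and immediately count filled vesicles over equal areas.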